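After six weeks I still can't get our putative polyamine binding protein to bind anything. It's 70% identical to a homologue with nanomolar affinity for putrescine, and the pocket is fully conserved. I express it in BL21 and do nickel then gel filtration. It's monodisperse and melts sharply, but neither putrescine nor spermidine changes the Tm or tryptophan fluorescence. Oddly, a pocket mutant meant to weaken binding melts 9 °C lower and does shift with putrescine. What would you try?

My best bet is that your wild type is already full of polyamine from E. coli. Cells contain millimolar putrescine and spermidine, and a nanomolar binder can hold on through both columns. Unstripped protein can show no shift even with millimolar ligand, so your negatives say little yet. The mutant fits this well: it probably purifies empty, so it melts lower and responds to ligand. The mutation itself could account for some of the 9 °C, but that shift is good evidence that your assay works.

I'd do the following:

1. Strip the wild type. Dialyse against about four successive changes of buffer with strong stirring, since a single dialysis can fail when released ligand rebinds. A nanomolar binder may need unfolding, so in parallel bind a few milligrams to nickel resin, wash with about 20 to 30 column volumes of buffered 6 M guanidine hydrochloride, then refold by stepping down to native buffer. Elute and gel filter to remove aggregates.
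2. Compare melts of untreated and stripped protein, each with and without 1 to 2 mM putrescine or spermidine. If stripping lowers the Tm and ligand restores it, you have your answer. A sharp melt alone shows that the protein is folded, but it may still be occupied. Check the pH of the polyamine stocks, or use the hydrochloride salts.
3. Confirm the carryover and identify what was bound. Precipitate some untreated protein and analyse the supernatant by LC-MS or by dansylation and HPLC, with polyamine standards and the mutant as a control. Native mass spectrometry is a good alternative.
4. Measure affinity by ITC on the stripped protein, starting with about 10 µM in the cell and 100 µM ligand. A low n suggests incomplete stripping or refolding, so strip further and see whether it rises. If the transition is too steep to fit, use displacement of a weaker ligand. Fluorescence may change little even when binding occurs.

If dialysis isn't enough and refolding fails, try extensive washing with 2 to 3 M urea, or refold by dilution after removing the ligand in denaturant. Expression in a polyamine-deficient strain in defined medium is a further fallback. Minimal medium alone won't help, because BL21 makes its own polyamines.

Only if demonstrably empty, folded protein still doesn't respond would I screen other ligands, starting with cadaverine, spermine and agmatine.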